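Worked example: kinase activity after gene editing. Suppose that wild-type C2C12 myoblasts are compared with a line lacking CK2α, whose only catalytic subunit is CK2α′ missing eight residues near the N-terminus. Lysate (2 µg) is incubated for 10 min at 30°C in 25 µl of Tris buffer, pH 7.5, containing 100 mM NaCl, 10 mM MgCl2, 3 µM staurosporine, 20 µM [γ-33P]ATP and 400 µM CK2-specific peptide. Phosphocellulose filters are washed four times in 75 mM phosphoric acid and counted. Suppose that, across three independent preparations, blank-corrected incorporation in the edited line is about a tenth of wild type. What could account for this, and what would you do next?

I first consider what has been lost. Removing CK2α takes away much of the catalytic pool. The remaining α′ may also be scarce or impaired, since the N-terminal segment stabilises CK2's active conformation. CK2β often falls when its partners disappear, and 100 mM NaCl favours holoenzyme over free catalytic subunit.

Could the peptide misrepresent activity towards proteins? Docking and CK2β dependence vary among substrates, but the peptide reports on the same active site. To explain away a tenfold deficit, the deletion would have to impair peptide phosphorylation severely while sparing proteins, which seems unlikely for a change outside the substrate-binding groove. Other kinases are also unlikely to supply much of the remainder, given the specific peptide and staurosporine, which largely spares CK2.

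I read this as a real, large loss of CK2 activity, probably from less enzyme, possibly compounded by lower activity per molecule. Next I would blot for α′ and CK2β, using an α′ antibody directed outside the deletion, and compare activity per amount of immunoprecipitated or recombinant normal and truncated α′. I would also confirm that CX4945 abolishes the residual signal, and blot Akt pSer129 and Cdc37 pSer13, since cellular phosphorylation need not fall proportionally.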